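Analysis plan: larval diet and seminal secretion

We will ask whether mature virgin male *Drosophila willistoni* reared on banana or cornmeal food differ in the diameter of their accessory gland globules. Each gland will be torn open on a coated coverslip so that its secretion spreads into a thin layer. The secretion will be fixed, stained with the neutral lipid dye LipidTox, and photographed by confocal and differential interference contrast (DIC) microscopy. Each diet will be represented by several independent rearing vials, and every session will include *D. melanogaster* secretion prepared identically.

The standard analysis takes LipidTox fluorescence as a map of the globules, and its weakness appears when *D. willistoni* glands are stained whole. In this species, globules in the central cavity are hard to detect in an intact gland but stain once it is punctured. Whole glands can therefore look empty when they are not.

Our glands are torn open before they meet the dye, and their secretion lies exposed on the coverslip. That is already the condition in which these globules stain, whatever makes closed glands difficult. The standard analysis applies.

1. Code the coverslips so that the person measuring them does not know the diet. Include both diets in each session, so that differences between days cannot masquerade as an effect of food.
2. Fix in 4% paraformaldehyde for 20 minutes, then stain for one hour with LipidTox at 1:50 in phosphate-buffered saline.
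3. Use the scheduled *D. melanogaster* sample to confirm that the session's staining worked. Choose settings that avoid saturation, which inflates apparent diameters, and hold them constant across diets.
4. Select fields by a fixed sampling pattern within the secretion. Collect a confocal stack and the planned DIC photograph at each.
5. Outline each globule at its widest plane, using one rule throughout. Convert its area, A, to an equivalent diameter with d = 2√(A/π). Exclude objects cut by the image edge.
6. Take the median diameter for each male, then average those values within each vial. Food is assigned to vials, so vials are the independent replicates.
7. Report the difference between diets with a 95% confidence interval.

We will collect and analyze the images as designed, with no additional preparation or dye.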